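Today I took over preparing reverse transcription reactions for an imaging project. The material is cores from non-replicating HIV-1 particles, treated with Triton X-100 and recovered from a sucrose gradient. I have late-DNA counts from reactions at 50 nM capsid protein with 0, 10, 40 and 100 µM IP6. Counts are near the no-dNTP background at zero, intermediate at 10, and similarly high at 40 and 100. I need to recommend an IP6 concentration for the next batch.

The obvious move is to plot late copies against IP6 and take the lowest tested concentration on the plateau. Is there any reason to distrust that here?

I would hesitate if these were enveloped particles opened with a little melittin. Under about 2.5 µg/mL at this capsid concentration, such particles can make late DNA without supplementation, possibly because membrane left around the core supports it. The evidence is limited, but in that setting I would titrate melittin with and without IP6 before interpreting the curve.

These cores have been stripped with detergent and isolated on a gradient. There is no melittin dose to tune, and partial permeabilization isn't in play. The near-background signal at zero also shows that the reaction already depends on IP6.

So I'll read the curve as it stands. I'll subtract the no-dNTP background, plot the individual replicates, and recommend 40 µM, since 100 offers no evident gain. The next batch will use the same buffer and core input, with the usual zero-IP6 and no-dNTP controls alongside.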